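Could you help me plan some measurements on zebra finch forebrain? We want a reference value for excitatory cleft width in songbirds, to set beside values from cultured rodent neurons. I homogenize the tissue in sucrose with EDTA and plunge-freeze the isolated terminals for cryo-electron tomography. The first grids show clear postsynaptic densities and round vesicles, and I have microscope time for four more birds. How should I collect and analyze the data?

Build the work around whether each terminal's postsynaptic side is closed. Synaptosomes, which keep only an open membrane patch, can have clefts about 30% wider than intact synapses, roughly 40 versus 31 nm. Synaptoneurosomes, which keep a sealed compartment, stay near 32 nm. A simple average could make an isolation effect look like a songbird trait.

1. Keep both kinds. Spin the homogenate at 800 g for 10 minutes and freeze the supernatant. The sealed terminals become an internal control, matched for age, buffer and imaging in a way that cultures cannot be.
2. Sort before measuring, which is the step that matters most. Track each postsynaptic membrane through the reconstruction and record it as sealed, open or uncertain. Your clear densities and round vesicles cannot vouch for the spacing, since both can persist beside a widened cleft.
3. Use the same landmarks throughout. Distances between bilayer centers exceed those between facing surfaces by about 4–5 nm.
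4. Give each class its own count, mean and spread. Expect open clefts to be wider and more scattered than intact ones. A combined mean would run near 32 + 8f nm, where f is the proportion open.
5. Subtract the sealed mean from the open mean for each bird, and see whether the difference recurs.
6. Compare sealed terminals with intact finch synapses, perhaps in culture. If both isolated classes disagree with that reference, investigate buffers, tissue source and measurement settings.
7. Base your songbird value on intact synapses, or on sealed terminals that agree with them. Save the thinner, less crowded synaptosomes for receptor averaging.

These expectations rest on limited evidence from rat excitatory synapses, so rely on the ranking more than the numbers. Widening may be absent in purified terminals returned to physiological saline, and step 5 will tell you whether it occurs in your finches.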